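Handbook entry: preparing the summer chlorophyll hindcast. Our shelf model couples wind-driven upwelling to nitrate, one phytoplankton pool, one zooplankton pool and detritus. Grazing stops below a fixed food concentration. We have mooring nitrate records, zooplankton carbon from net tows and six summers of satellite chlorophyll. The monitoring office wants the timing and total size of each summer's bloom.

1. Check the model's structure. When grazers of many sizes share one low-prey refuge, tiny cells can be overprotected and displace diatoms, which calls for thresholds that rise with grazer volume. This model has one grazer and one phytoplankton pool, so there is no competition between sizes to distort.
2. Keep the fixed threshold, since it prevents grazers from stripping the water bare.
3. Calibrate against chlorophyll, nitrate and zooplankton carbon as usual, because these constrain the totals requested.
4. Test on a withheld summer to catch overfitting, then report bloom timing and size.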